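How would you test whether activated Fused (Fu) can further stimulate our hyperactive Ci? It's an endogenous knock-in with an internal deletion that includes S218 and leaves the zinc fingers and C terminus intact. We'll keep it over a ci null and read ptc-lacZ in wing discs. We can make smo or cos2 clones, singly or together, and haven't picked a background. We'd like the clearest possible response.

Masking by normal Ci won't trouble you, because the other allele is null.

The catch is that a deletion can remove inhibition and activating sites at once. The protein looks stronger, yet may depend more on its partners to receive a signal, so removing a partner to boost the assay can erase the response.

Your deletion removes the Fu site S218, and Cos2 is the tempting partner to remove, because that blocks Ci processing. But Cos2 probably helps Fu act through an incomplete set of sites. Using cos2 clones alone, you could dismiss a responsive variant.

Without Cos2, Fu still strongly stimulates intact Ci, whereas variants missing a cluster stay level or often fall, even hyperactive ones that respond strongly with Cos2. Why they fall is unknown. Make smo clones that retain Cos2 your main test, and run smo cos2 clones alongside, each with and without Fu. Include dose-matched wild-type Ci throughout, normalize to wild-type borders and test two-sided. Score anterior Engrailed in case the reporter saturates. If nothing rises, compare the border with and without Fu kinase activity before concluding anything.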